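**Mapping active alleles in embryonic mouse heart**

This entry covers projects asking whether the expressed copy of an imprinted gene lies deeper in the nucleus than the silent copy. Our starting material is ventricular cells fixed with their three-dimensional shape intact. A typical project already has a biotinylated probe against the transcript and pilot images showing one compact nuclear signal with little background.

1. Treat the pilot signal as an RNA position only. Even a single clean focus can lie far from both alleles, and validation in another tissue does not carry over.
2. Hybridize undenatured cells and develop with tyramide, so the signal withstands denaturation. Include an RNase slide to confirm that you are detecting RNA.
3. Briefly repermeabilize, denature and apply a contrasting DNA probe for the locus. This is the essential step, because it shows where the gene actually is.
4. Collect confocal stacks and score nuclei with both alleles visible, since a missed allele could make RNA look displaced.
5. Compute the centre-to-centre distance to the nearest allele as √(Δx² + Δy² + Δz²), in micrometres, because projections hide vertical separation.
6. Match the cutoff to your resolution. Three 0.28 µm z-steps suggest roughly 1 µm, which a control transcript known to stay at its gene should meet.
7. Report all distances and the fraction passing. If spots consistently pass, compare the tagged and untagged DNA positions. If many fail, reject the tag, since their source alleles are unknown.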